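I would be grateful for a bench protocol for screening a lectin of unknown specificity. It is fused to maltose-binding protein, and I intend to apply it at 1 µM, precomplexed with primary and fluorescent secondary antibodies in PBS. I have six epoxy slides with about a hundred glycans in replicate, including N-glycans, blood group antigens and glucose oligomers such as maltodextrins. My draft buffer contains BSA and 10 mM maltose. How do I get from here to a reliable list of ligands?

The change that matters most is to replace the maltose with 10 mM maltotriose. Your MBP tag binds malto- and isomalto-oligosaccharides, and in this assay maltose leaves some of that signal on maltotriose and longer maltodextrins. Those spots could easily enter your list as lectin ligands. Maltotriose during binding, with competitor in the washes, removes all visible tag signals. Its roughly sixfold higher affinity for MBP is the likely reason.

1. Prepare PBS at pH 7.4 containing 0.1% BSA and 10 mM maltotriose.
2. Add your fusion at 1 µM together with its detection antibodies, and leave the mixture on ice for 15 minutes.
3. Prepare two controls containing MBP alone at 1 µM with the same antibodies. Give one the maltotriose buffer and the other the same buffer without sugar.
4. Block three slides as you normally would, apply one mixture to each, and incubate them for the same time.
5. Wash the fusion slide and the blocked control with competitor present. I suggest 1 mM maltotriose, although the ideal wash has not been worked out. Wash the unblocked control separately without sugar.
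6. Scan all three at the same settings and look at the controls first. MBP should mark the maltodextrins without competitor and leave them blank with it. If any spots persist, exclude those glycans or change the tag.
7. Accept a glycan only if all its replicate spots are positive with the fusion and it is negative in the blocked control.

Since you do not know the specificity yet, your lectin might itself recognize glucose or α-glucans, and maltotriose could inhibit that binding. To complete this part of the profile, make an MBP-free preparation that you can still detect, and run it on a spare slide with no competitor.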